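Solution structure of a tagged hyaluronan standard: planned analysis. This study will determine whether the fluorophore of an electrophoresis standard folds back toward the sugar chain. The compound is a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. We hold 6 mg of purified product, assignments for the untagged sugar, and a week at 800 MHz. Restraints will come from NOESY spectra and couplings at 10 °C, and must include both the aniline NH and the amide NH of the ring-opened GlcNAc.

A structure calculated from a quick run at pH 6 could show a loosely positioned fluorophore simply because exchange had weakened the aniline NOEs. The compromise suggested by generic exchange rates, pH 7.5 to 8, is also likely to be too low. The aniline appears to exchange through protonation even in mild base, while the sugar amide can remain useful above pH 9. Choosing the pH is therefore our first priority.

1. We will dissolve the product in 95% H2O and 5% D2O, with pH 9.4 as the leading candidate. Evidence for that value is limited to one compound, and our buffer and temperature may move it.
2. We will record 1D spectra at 10 °C at pH 6.0, 7.0, 8.0, 8.5, 8.8, 9.1, 9.4, 9.7 and 10.0. Predicted rates will not be used to shorten this series.
3. We will track the two linker protons individually, because other amides may behave differently. Exchange at rate k adds about k/π hertz to a linewidth. The NOESY will be collected where the weaker signal is best, even if that proves to be a lower pH. If both are marginal, we will cool further and recheck.
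4. We will assign proton and carbon shifts at the selected pH and at pH 6. Negligible differences will support using the structure across that range. Otherwise, we will report that it may represent only the alkaline form.
5. We will compare shifts with the existing assignments for the untagged sugar, which will be kept out of base because it can epimerize or degrade. Unchanged residues will take their known conformations. The opened residue will be fitted as an ensemble to its own NOEs and three-bond couplings.
6. We will measure NH shifts against temperature. An aniline coefficient of only a few ppb/K in magnitude will suggest a hydrogen bond to the ortho carboxylate.

Folding back will be judged from the whole ensemble.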